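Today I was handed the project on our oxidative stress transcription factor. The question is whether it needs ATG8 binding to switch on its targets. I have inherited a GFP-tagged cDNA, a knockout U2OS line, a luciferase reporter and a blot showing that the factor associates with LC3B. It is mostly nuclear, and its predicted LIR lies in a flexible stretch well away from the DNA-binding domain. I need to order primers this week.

My reflex is to put alanines at positions 0 and +3, check LC3B and run the reporter. But what would I conclude if activity stayed normal? That mutant could have lost LC3B and kept most of its relatives, which might cover for it. I would be unable to tell independence from leftover binding.

So I'll order primers for two mutants now. One gets the alanines, and the other loses the core plus its C-terminal flank. I'll draft that deletion as −1 through +8, then consult an alignment and a peptide-ATG8 model, making sure I remove no folded structure or nuclear localization signal.

The other essential is the complete set of baits: LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. They carry GFP, so my factor must switch to FLAG. Three versions against six baits and GFP alone makes 21 co-transfections. I'll add wild type with LC3B F52A/L53A, where reduced recovery would point to LIR-type docking even if my alanines do nothing.

Binding could be entirely nuclear in fed cells, so I'll fractionate before capturing GFP. Inputs and eluates get probed for FLAG, GFP and endogenous p62, my check on bait function. Each score will be eluted FLAG/(input FLAG × eluted GFP), with wild type set to one.

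I'll call a mutant deficient only if repeats show a large loss for every paralog that wild type binds, and its level, location and turnover are normal. Persistent binding sends me back to the boundaries or to a search for a second site.

Both mutants then go into reporter and rescue experiments to see whether activity follows binding. Since a deletion might simply break the factor, I'll check DNA binding and knock down several paralogs separately, expecting any relevant one to matter more for wild type.

I should remember that the precedent is just one protein and the flank explanation is unproven. If two alanines pass my entire panel, I'll favor them.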